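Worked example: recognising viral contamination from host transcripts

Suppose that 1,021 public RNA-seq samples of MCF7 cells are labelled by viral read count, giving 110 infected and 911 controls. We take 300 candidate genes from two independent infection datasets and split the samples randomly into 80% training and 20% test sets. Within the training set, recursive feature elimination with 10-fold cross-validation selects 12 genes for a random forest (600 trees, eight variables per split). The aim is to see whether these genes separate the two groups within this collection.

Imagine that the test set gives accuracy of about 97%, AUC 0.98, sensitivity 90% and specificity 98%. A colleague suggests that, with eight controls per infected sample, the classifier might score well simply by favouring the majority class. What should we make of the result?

On its face, the result says that the 12 genes separate infected from control samples well. The colleague is right that accuracy alone could flatter the classifier, since calling everything a control would score 911/1,021, or about 89%.

That strategy, however, would give a sensitivity of zero and an AUC of 0.5. The test set should contain roughly 22 infected samples and 182 controls, so the reported figures mean that about 20 infected samples were found, with only about four false alarms. Sensitivity and specificity are each calculated within one class, and their average, the balanced accuracy, is 94%, against 50% for always choosing the majority. An AUC of 0.98 likewise means that a random infected sample outranks a random control 98% of the time, whatever the class sizes. Gene selection also stayed out of the test set.

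With only about 22 positives, the exact sensitivity is imprecise, but class imbalance cannot explain this performance. The 12 genes do separate the two groups well within this collection.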